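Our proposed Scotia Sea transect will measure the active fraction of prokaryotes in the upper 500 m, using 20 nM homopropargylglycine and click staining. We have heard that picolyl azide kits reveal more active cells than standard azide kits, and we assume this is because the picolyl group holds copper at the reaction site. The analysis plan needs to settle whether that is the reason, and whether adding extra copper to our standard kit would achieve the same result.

We expect standard azide to detect about half as many active cells as picolyl azide with copper protectant. Chelation is the likely cause, although the protectant or other differences between kits could contribute. Doubling copper or standard azide produces no clear gain, so we will adopt the picolyl formulation whole.

Wedges will be clicked in 300 µl of kit mixture, with 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper), for 30 minutes at room temperature away from light. They will not be embedded, since agarose before clicking doubles background in aged seawater, for reasons that are unknown.

We will then dry the wedges cell-side down on slides coated with 3% gelatine and remove the membranes, reducing background roughly threefold. Counts before and after transfer, with inspection of the peeled filters, will establish recovery.

Samples and controls killed before labelling will share one exposure. For each station, we will report the positive fraction among at least 800 cells per replicate, thresholded to keep killed-cell positives below 2%.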